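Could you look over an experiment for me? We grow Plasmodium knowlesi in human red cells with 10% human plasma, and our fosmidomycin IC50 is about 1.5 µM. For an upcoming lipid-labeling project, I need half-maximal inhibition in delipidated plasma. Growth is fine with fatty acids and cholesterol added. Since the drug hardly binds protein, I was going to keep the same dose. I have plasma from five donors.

Measure the IC50 again first, because that dose may inhibit much more than you intend. In P. falciparum, even 10% plasma provides enough salvageable lipid, probably geranylgeraniol, to blunt fosmidomycin, and delipidation lowers the IC50 roughly threefold. Untreated parasites make their own isoprenoids, so good growth tells you nothing about this. The evidence is narrow and may not carry over to your species.

Divide each donor's plasma into whole and extracted portions. Dialyze away the solvent, then give the extracted medium 30 µM palmitate, 30 µM oleate and 6 µM cholesterol. Try twofold dilutions from about 0.03 to 8 µM, centered on 0.5 µM, alongside your usual whole-plasma curves. Divide each donor's whole-plasma IC50 by its delipidated partner and summarize on a log scale.

Also test 5 µM geranylgeraniol with a much higher drug range. Rescue would support salvage in your parasite.

Use the newly measured dose for labeling, but do not describe the cultures as prenol-free. Extraction leftovers or red cells may contribute prenols, and lipid-rich albumin contains them too.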